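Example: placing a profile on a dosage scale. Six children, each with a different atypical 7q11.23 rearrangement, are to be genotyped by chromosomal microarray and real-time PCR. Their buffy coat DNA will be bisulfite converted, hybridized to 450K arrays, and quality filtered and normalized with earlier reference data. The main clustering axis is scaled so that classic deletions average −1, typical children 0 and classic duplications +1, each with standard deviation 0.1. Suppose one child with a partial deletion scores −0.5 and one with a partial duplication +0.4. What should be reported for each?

I'll start with the distances. A score of −0.5 is five standard deviations from both classic deletions and typical children. A score of +0.4 is four from typical children and six from classic duplications. Neither fits a reference group, so I wouldn't assign either to the nearest one.

Could samples have been swapped? Exchanging one with a classic or typical sample would give a score near −1, 0 or +1. A swap among the six is possible, but nothing suggests one, and both signs match the genotypes. Contamination would need a very large admixture, which the array's SNP probes should reveal.

Does the scale transfer to these children? It relies on comparable tissue and processing. Assuming the references are blood, buffy coat supplies essentially the same leukocyte DNA. Residual batch or cell-composition effects would need to be several times the reference spread, and a common offset would not move the children in opposite directions.

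The scale was also built on constitutional rearrangements of the whole interval. A mosaic classic rearrangement could score halfway, but microarray and PCR should distinguish that from a shorter one. With partial rearrangements, I can read the score as resemblance to the classic signature, though not as copy number.

I would report the first child as having an intermediate, deletion-like profile at −0.5, about half the classic shift, and the second as having an intermediate, duplication-like profile at +0.4, about 40% of it. Each carries a rough uncertainty of ±0.2, borrowing the reference spread. I would list breakpoints and gene content alongside, noting that the scores are consistent with partial dosage effects and do not measure clinical severity.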